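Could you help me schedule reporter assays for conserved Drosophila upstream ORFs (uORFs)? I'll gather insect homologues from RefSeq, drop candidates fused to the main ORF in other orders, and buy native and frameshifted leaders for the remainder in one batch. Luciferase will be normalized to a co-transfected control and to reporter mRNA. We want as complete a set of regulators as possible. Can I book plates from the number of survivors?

Uneven transfection is the usual worry, but your co-transfected control covers that.

The survivor count is less secure, because it follows a veto that no experiment gets to review. When a veto assumes that all true cases resemble the familiar ones, its mistakes fall on whichever kind doesn't. In drug-pocket mapping, a probe-count threshold that suits soluble proteins throws out real receptor sites, probably in part because their probes are divided among neighbouring spots.

For you, the vulnerable kind would be regulators whose genes also yield fused transcripts. You could book too few plates and leave real regulators out of your only order.

In plants, an authentic regulatory uORF can appear fused in about one homologous transcript in four, even across distant groups, so widespread minority fusion isn't proof of an annotation error. A cutoff of 0.3 keeps the known plant families. For insects this is only a suspicion, so schedule a calibration first. Calculate fused / (fused + separate) for established insect regulators, with at least ten transcripts each, and choose a cutoff that retains them. If there are too few, treat any cutoff as provisional. Then count your candidates, budgeting both constructs for those just beneath the limit, which remain unresolved and deserve testing.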